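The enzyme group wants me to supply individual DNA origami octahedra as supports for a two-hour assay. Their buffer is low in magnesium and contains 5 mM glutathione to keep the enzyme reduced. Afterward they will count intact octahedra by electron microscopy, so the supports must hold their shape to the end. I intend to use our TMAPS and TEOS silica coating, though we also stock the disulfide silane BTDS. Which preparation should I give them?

Seeing silica and glutathione together makes me stop and ask whether the coating is supposed to open. When it is, TEOS can defeat the purpose. Origami crystals coated from one part TEOS and five parts BTDS keep a coating that doesn't dissolve in glutathione. For individual structures that had to open, I'd follow TMAPS with only BTDS, at 125-fold excess over nucleobases for four days. Findings on blends aren't uniform across labs, so I'd test any blend beside that preparation, with and without reduction, and then take away the magnesium.

These supports, however, must finish the assay intact. The glutathione is there for the enzyme. A TEOS coating still protects after three hours in 10 mM glutathione, and this assay is both shorter and less concentrated. Switching to BTDS would cost days and make the coating vulnerable to their buffer.

So the ordinary procedure applies:

1. I'll fold and purify the octahedra, confirm their quality on a gel, and save some bare material for comparison.
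2. I'll bring 50 µL to 50 nM in our usual coating buffer and calculate the amount of nucleobases from the design.
3. I'll add TMAPS at sixfold molar excess over those nucleobases and mix, so that the cationic primer associates with the DNA.
4. I'll add TEOS at 15-fold excess and rotate for six hours.
5. I'll wash away unreacted silane so that it doesn't enter the enzyme reaction.
6. As routine batch control, I'll hold coated and bare aliquots in the assay buffer for two hours and inspect them by electron microscopy. I'm looking for separate, well-formed octahedra in the coated sample.

Nothing in the request calls for a cleavable shell. I'll give the enzyme group the standard TMAPS and TEOS preparation.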